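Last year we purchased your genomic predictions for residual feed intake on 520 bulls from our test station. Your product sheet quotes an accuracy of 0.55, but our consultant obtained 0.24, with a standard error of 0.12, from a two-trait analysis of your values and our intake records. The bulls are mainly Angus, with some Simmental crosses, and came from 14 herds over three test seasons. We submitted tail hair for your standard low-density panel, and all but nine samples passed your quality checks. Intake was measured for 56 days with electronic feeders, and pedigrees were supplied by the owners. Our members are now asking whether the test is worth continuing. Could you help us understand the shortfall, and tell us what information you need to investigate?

The shortfall may be real, but 0.24 with that standard error is compatible with anything from about zero to 0.48. That is below our quoted 0.55, so it deserves investigation.

First, please check that 0.24 is the genetic correlation. A phenotypic correlation must be divided by the square root of heritability, which would give about 0.38 at a heritability of 0.4.

If it is, the likeliest explanation is that your bulls are less related to our training animals than our validation animals were, particularly the Simmental crosses. Rerunning with Angus only is a quick, if imprecise, check. Next come differences in the trait and model. Fifty-six days is adequate for intake but short for gain, and pedigree errors or unmodelled herd effects can distort the estimate. Fit test group, herd of origin, age and breed proportion, and analyse intake alone too. If our predictions' residual variance or the residual covariance was fixed at zero, rerun with both estimated, since imputation and parentage errors add variation that doesn't follow the pedigree. This could move the estimate either way, but is unlikely to close the gap alone.

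Please send animal and sample IDs, pedigrees, breed composition, daily intakes, all weights, diets, pens and test dates, plus your consultant's RFI formula, model and output. We can then check parentage, imputation and relatedness to our training set, and explain how the 0.55 was obtained.

Meanwhile, keep measuring intake and give the predictions less weight. If accuracy stays near 0.24, the test adds little for bulls with their own records, and continuing would depend on retraining with cattle like yours.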